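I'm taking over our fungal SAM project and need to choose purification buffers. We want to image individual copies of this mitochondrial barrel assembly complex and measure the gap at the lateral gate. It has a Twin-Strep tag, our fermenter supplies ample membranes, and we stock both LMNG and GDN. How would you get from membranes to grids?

Most people would fret about starting material, but your fermenter covers that. I'd think about what happens when a protein with an exposed binding edge is released into solution. A membrane holds every copy the same way up. Without it, copies can approach from any direction and satisfy each other's edges.

SAM's barrel strands do just that, giving head-to-tail dimers whose gates are open. You might then report a wider gap than a lone complex has.

To obtain more single copies, keep 200 mM arginine present from extraction until the protein leaves the affinity resin. It probably dampens nonspecific interactions. Stay cold, and check the pH after adding it.

Use 100 mM Tris-HCl pH 8.0, 150 mM NaCl and 200 mM arginine as your base. For extraction, add 10% glycerol, protease inhibitors and finally 2% LMNG, and mix for 1.5 hours. Wash the Strep-Tactin with base plus 1 mM EDTA and 0.02% GDN, adding 2.5 mM desthiobiotin to elute. Size exclusion needs only 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to 5–6 mg/mL, and judge the enrichment on blue-native PAGE beside a batch made without arginine.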